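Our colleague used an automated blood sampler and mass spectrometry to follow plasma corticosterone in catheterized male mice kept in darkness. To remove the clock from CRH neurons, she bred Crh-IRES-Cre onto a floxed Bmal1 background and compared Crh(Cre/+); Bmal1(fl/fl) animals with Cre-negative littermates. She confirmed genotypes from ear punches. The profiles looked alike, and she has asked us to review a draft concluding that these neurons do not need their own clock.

The conclusion is premature, because the mice may not be knockouts in the cells that matter. With one copy of Crh-IRES-Cre, paraventricular CRH neurons can retain BMAL1, presumably through incomplete recombination. Normal corticosterone is then expected whether it is measured in feces or plasma, and a more precise instrument cannot help.

She should intercross her Cre-positive floxed mice to obtain Crh(Cre/Cre); Bmal1(fl/fl) offspring, about a quarter of the pups. The assay must detect both Crh alleles, since a Cre band cannot separate one copy from two. Concern about the knock-in is best handled with Crh(Cre/Cre); Bmal1(+/+) controls. Homozygosity is unsuitable if those controls prove abnormal.

Evidence for this dosage requirement is sparse and reports are mixed, so she should verify it by co-staining CRH and BMAL1 at both dosages. Intraventricular colchicine 24 hours before perfusion reveals the cell bodies. True knockouts should lose BMAL1 there while keeping normal CRH neuron counts and BMAL1 in surrounding cells.

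She can then repeat the sampling in darkness, analyzing amplitude and peak time mouse by mouse.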